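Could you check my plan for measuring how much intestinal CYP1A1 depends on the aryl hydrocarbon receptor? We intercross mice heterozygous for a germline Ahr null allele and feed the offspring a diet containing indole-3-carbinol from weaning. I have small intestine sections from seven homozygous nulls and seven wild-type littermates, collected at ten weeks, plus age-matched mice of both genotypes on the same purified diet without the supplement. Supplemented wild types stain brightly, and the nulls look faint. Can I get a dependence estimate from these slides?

Go ahead with the slides you have and compare the genotypes directly.

Feeding history causes trouble when a receptor is deleted after its ligand has already induced the target, as when tamoxifen is given to mice reared on an inducing diet. Earlier expression can then linger for weeks and pass for receptor independence. Such experiments call for withholding the ligand, deleting the receptor and then refeeding. Your mice, however, inherited two null alleles. They never had a working receptor, so there is no earlier AHR-driven expression to carry over.

Proceed as follows:

1. Confirm each animal's genotype from stored tissue.
2. Choose sections from the same intestinal segment in every mouse, since expression varies along the gut.
3. Stain all four groups together, include a section without primary antibody, and image at fixed settings that avoid saturation.
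4. With the slides coded, measure the percentage of epithelial area that is CYP1A1-positive. Score strong and weak staining separately, since a single threshold can hide a large change in intensity.
5. Average the fields within each mouse, and treat the mouse as the unit of analysis.
6. For each genotype, calculate induction as the supplemented mean minus the unsupplemented mean. Check that wild-type induction is clearly above zero.
7. Calculate dependence as 1 − (null induction / wild-type induction), and obtain a confidence interval by resampling mice within groups.

If the nulls are equally faint on both diets, their signal reflects background or basal expression. If the supplement reproducibly raises it, you have reason to investigate a route that does not need AHR. Report the result as the effect of lifelong, whole-body receptor loss, since this line cannot tell you which cell type needs the receptor.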